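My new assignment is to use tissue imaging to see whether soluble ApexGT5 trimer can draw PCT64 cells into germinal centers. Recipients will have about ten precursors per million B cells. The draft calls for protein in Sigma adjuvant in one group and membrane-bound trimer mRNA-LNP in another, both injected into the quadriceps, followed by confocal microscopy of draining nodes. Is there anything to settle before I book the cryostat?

I need to change the protein's route. With precursors this scarce, this formulation hardly primes from muscle, although the mRNA does well there. My sections would make an active protein look dead, however carefully I imaged them. The same dose placed in the peritoneal cavity recruits these cells into persistent germinal centers in the spleen. I will mix 10 μg of trimer in 100 μL of PBS with an equal volume of Sigma adjuvant for at least 25 minutes, inject all 200 μL intraperitoneally, and section spleens.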